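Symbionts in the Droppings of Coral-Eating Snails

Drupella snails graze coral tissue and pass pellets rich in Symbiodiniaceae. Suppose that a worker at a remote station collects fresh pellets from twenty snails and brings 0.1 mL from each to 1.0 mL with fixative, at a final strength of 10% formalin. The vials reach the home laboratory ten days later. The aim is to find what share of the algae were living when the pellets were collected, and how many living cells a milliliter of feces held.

Although every cell in the vials is now dead, its earlier state may still be readable. Symbiodiniaceae killed by 10% formalin itself reportedly resist brief staining with trypan blue, whereas those that died before fixation become blue. Dye exclusion is thus preferable to judging physical intactness, which counts well-preserved dead cells as living and probably overstates viability by an unknown margin.

The evidence for this behavior is narrow, and it should not be assumed for other organisms, other fixatives or long storage. The work therefore begins with controls. Healthy symbionts, heat-killed symbionts and known blends are fixed, held for ten days and processed like the pellets. Staining and homogenization are adjusted until healthy cells stay brown, killed cells stain, and blends give their expected ratios. Only when this fails should intactness be reported instead.

Each sample is homogenized for about five seconds with fumes contained, then passed through 120 µm and 20 µm nylon mesh in turn. Three parts filtrate receive two parts 0.4% trypan blue, for a final 0.16%, and stand for a consistent five minutes. Eight hemocytometer counts follow, under brightfield with a 20× objective. Symbionts are recognized as round cells of about 6–12 µm with visible organelles and a prominent pyrenoid or accumulation body, and are confirmed at higher magnification. Each is recorded as golden-brown or blue.

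The fraction alive at fixation is brown/(brown + blue). Live density is the chamber concentration of brown cells multiplied by the total dilution, here 10 × 5/3, or about 16.7. The snail is the unit of replication. One that yields no cells enters the mean density as zero, although its fraction is undefined.

These figures do not measure survival through the gut, since completely digested cells are never seen. Nor do they demonstrate growth, for which unfixed pellets must be cultured.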